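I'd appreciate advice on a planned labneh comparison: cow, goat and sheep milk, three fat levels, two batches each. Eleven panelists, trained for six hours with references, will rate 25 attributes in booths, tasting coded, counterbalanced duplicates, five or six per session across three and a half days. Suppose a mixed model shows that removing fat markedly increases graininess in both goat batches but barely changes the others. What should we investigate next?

With trained panelists, coded duplicates and counterbalanced serving, a marked effect in both goat batches is worth following up, although two batches say little about goat milk in general. The question becomes why this particular gel depends so much on fat.

Graininess usually comes from protein aggregates large and firm enough to feel. Fat both interrupts the casein network and lubricates the mouth, so removing it could either create coarser particles or expose ones already present. Goat milk often has less αs1-casein and larger micelles, and forms a fragile acid gel that may break into dense grains during straining and stirring.

Particle sizing and confocal microscopy across all three milks and fat levels would separate these explanations. Larger aggregates in low-fat goat labneh would point to altered gel formation, while similar particles with higher measured friction would point to lost lubrication. Record protein, moisture, pH and casein profile alongside.

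I would therefore investigate the microstructure of the goat labneh next, starting with whether its protein aggregates grow as fat is removed.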